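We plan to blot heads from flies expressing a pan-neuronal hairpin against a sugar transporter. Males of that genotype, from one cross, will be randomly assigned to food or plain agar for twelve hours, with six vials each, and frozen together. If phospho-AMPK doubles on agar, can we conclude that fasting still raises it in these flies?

A doubling in RNAi flies does make me pause, because an agent present in just one group can act through properties nobody meant to test. Calcium, for example, can seem to regulate a transporter in artificial vesicles when it is probably only stabilising their membranes. Similarly, a neuronal hairpin needs no target to raise head phospho-AMPK two- to threefold, perhaps by engaging RNAi machinery. Claims about a silenced gene therefore need driven non-targeting hairpins, beyond parental controls or a second hairpin.

For that to confound a comparison, though, the groups must differ in whether they express a hairpin. Yours share one genotype, and your claim concerns the food, which you randomise. So yes, fed siblings are the proper control. Run both groups on the same gels, treat each vial as a replicate, and report the fasted-to-fed ratio with its confidence interval.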